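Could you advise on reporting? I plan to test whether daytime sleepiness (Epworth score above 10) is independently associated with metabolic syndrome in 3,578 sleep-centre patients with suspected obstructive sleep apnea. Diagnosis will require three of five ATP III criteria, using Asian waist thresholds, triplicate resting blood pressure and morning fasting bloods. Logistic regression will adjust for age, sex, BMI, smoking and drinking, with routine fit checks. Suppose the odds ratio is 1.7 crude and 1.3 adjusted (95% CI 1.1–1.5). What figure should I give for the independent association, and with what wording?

The adjusted 1.3 is the natural figure to quote, but your model omits sleep apnea severity. In a sleep-centre population, worse apnea tends to accompany both sleepiness and metabolic syndrome, and BMI captures only part of that. The omission probably inflates the odds ratio. Your existing covariates already remove about half of the crude log odds ratio, and the lower confidence limit is only 1.1, so modest further confounding could change the conclusion. Fit checks would not reveal it.

These patients presumably have sleep studies, so add the apnea–hypopnea index, modelled flexibly, and use nocturnal hypoxemia in a sensitivity analysis. Report that estimate as the association independent of apnea severity. It will probably be smaller, though only the refit can show whether it persists.

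Until then, avoid "independently" and write: "Daytime sleepiness was associated with higher odds of metabolic syndrome after adjustment for age, sex, BMI, smoking and drinking (OR 1.3, 95% CI 1.1–1.5). This estimate was not adjusted for sleep apnea severity."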